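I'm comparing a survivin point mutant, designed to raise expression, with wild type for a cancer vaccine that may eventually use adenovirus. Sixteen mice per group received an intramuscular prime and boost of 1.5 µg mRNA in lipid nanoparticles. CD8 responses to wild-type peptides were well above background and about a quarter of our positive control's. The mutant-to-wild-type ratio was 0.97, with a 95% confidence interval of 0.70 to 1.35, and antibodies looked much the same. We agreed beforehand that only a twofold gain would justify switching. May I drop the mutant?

Matching responses arise either because two antigens perform similarly or because delivery is so effective that the poorer one keeps up. The second possibility is a concern when mice receive a potent adenoviral vector. There, a tie can survive dilution, possibly because every transduced cell continues to make abundant antigen, and it calls for a retest with weaker delivery.

Your mice, however, received low-dose mRNA. Their responses were measurable and sat well below what the positive control shows is attainable, so the comparison already had room to reveal an advantage. Your possible later use of adenovirus has no bearing on how these data were generated.

Read the result in the ordinary way by setting the upper confidence limit against your threshold. A limit of 1.35 falls well short of 2, which excludes the CD8 gain you wanted. Confirm that the antibody interval also ends below 2, then drop the mutant and proceed with wild type. Record the format, dose and intervals with your decision. You do not need another delivery platform.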